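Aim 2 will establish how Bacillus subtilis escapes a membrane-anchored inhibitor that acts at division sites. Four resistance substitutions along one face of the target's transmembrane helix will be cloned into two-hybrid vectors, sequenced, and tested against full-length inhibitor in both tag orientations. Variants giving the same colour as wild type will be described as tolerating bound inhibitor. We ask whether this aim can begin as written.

Review. The aim treats "these proteins give a signal together" as equivalent to "this protein is delivered to where it acts". Those statements can come apart, with the signal surviving when delivery is essentially gone. This is established for only one pair, and its explanation is unknown, though high expression or extra contacts may contribute. With changes grouped on one helix face, a damaged docking site is plausible here. The plates could underestimate that damage, and the authors would report tolerance where there is failed recruitment.

I recommend revision, since equal full-length colour does not show that these variants recruit the inhibitor. Each substitution should replace the native gene, so that no wild-type target can supply a docking site. The authors should then score fluorescent inhibitor at independently labelled rings, verifying fusion integrity and abundance. They should also repeat the binding test with just the segment sufficient for localization, provided a stable one exists. It should be chosen for reaching the septum, even faintly, and need not inhibit division at all.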